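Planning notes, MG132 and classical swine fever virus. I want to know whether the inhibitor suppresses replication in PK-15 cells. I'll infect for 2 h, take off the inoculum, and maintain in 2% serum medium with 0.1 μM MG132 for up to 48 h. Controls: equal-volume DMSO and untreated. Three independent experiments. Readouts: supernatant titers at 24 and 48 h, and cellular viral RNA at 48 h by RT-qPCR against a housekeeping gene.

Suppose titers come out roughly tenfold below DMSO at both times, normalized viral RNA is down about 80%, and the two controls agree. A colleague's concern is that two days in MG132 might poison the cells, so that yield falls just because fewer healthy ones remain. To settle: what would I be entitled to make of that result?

My two readouts respond to different things. The titer counts infectious virus released by the whole well, so it falls if there are fewer producing cells. Normalized RNA measures viral genomes relative to a host transcript in the cells that remain, so it is roughly a per-cell measure.

What would I see if MG132 only removed cells? A tenfold drop would require losing something like 90% of the producers, already by 24 h. The monolayer would be visibly wrecked, and the survivors should carry about the usual viral RNA per housekeeping transcript. Instead, they carry a fifth as much, which cell number alone doesn't explain.

Could the cells be attached but too sick to support replication? Normalization doesn't exclude that, and MG132 is certainly toxic at higher doses. But 0.1 μM is low, well below the micromolar doses used for full proteasome blockade, and I would expect accumulating damage to widen the gap between 24 and 48 h. A steady tenfold deficit fits that poorly. Some growth slowing is plausible, but is unlikely to account for most of the effect. A parallel viability count would put a number on it.

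I also wonder whether the drug could shift my reference transcript. It would have to rise about fivefold to create the RNA result, which is unlikely and would show in the raw Ct values at equal input. It also couldn't lower the titers.

I would be entitled to conclude that 0.1 μM MG132 suppresses classical swine fever virus multiplication in PK-15 cells, cutting infectious yield about tenfold and cellular viral RNA about fivefold. The matching controls exclude the solvent, and simple cell loss doesn't fit. The result would not identify the affected stage or show that the virus needs the proteasome directly, since the drug could act through a host response.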